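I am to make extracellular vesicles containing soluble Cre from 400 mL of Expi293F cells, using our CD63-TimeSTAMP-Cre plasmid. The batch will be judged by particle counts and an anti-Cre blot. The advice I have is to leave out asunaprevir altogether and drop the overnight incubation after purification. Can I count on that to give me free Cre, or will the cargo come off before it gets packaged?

Yes, I can count on it for this construct in these cells. Drug-free production gives vesicles containing free Cre, along with some fusion that remains uncut. Cleavage is probably slow enough for part of the fusion to be sorted first, since Cre expressed without an anchor is undetectable in the vesicles.

Protecting the linker is what would cost me the batch. Vesicles made in 3 µM asunaprevir come through purification with almost all their Cre still attached. Whichever way they are made, three days at 22 or 37 °C frees nothing further, so an overnight incubation buys me nothing.

Would another plasmid do better? A Synechocystis DnaB mini-intein with C1A and S155D, placed between CD63 and Cre, loads both more fusion and more free Cre. Its cleavage is also incomplete and stops advancing at isolation. I will clone it for later batches and use the plasmid I have for this one.

I will transfect the main culture and keep asunaprevir out of every medium and buffer. Beside it I need two small flasks. One gets the same plasmid plus 3 µM drug, to show where uncut fusion runs. The other gets unanchored Cre, to control for packaging without CD63.

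At about 48 hours I will harvest, purify, count, and blot equal particle numbers. The free Cre band per particle is my yield, and I will regard the cleaved share as final. To confirm that the Cre is inside, I will digest aliquots with protease, with and without detergent. Luminal Cre should survive unless detergent is present.

Getting Cre into recipient cells is a separate matter, and it has not been established for TimeSTAMP vesicles. I will put an aliquot on HEK293 reporter cells. If they recombine, I will pass the batch on with those assay conditions, and if they do not, I will first try about 50 µM chloroquine.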